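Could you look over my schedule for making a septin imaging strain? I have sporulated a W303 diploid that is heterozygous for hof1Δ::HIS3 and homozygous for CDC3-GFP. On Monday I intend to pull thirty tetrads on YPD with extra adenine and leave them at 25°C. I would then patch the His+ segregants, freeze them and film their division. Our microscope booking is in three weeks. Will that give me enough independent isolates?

Thirty is plenty, but replace Monday's plates with synthetic complete. On YPD at 25°C you could lose every hof1Δ spore, even with the adenine. Most should grow on synthetic glucose medium at that temperature.

1. For each litre, use 20 g glucose, 20 g agar, 6.7 g yeast nitrogen base with ammonium sulfate and a complete supplement mix covering adenine, histidine, leucine, tryptophan and uracil.
2. Digest normally and place the spores straight onto this agar. Keep it at 25°C or just under, because they fail at 30°C. Budget four to seven days.
3. Score the marker and divide His+ by His− colonies, aiming for about one. If it is much lower, compare both media at 25°C and somewhat cooler, since this effect is poorly understood.
4. Keep patches, crosses and freezer cultures on synthetic medium at 25°C. Even a routine YPD overnight can make these cells sick.
5. Freeze several small isolates early. Big ones may have adapted or gained suppressors.

When filming, compare synthetic medium with a brief shift to YPD before calling septin splitting normal, because synthetic medium can conceal defects.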